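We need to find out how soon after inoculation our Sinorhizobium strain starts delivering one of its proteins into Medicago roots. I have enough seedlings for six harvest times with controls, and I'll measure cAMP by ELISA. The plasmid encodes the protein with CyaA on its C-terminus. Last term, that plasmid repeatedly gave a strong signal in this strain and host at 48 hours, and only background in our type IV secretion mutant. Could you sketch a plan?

A quick conclusion from flat cAMP readings can mistake an undeliverable fusion for a protein that is never exported. This is a risk with a new candidate, whose delivery may depend on which end carries CyaA, and it is why screens need both versions. Your exact fusion has already passed a controlled test in the same bacterium and plant. One orientation is enough, so spend the seedlings on the time course.

Inoculate matched plants with wild type or the secretion mutant, each carrying your existing plasmid. Spread the six harvests from inoculation to 48 hours, keeping the last as your positive reference. At every harvest, collect independent replicates along with uninoculated and CyaA-only controls to establish background. Check fusion expression over the same period, because late production would also delay the signal.

Normalise cAMP to root protein. Report the earliest harvest at which wild type reproducibly exceeds both background and the mutant as the first detectable delivery, and describe earlier samples as below detection.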